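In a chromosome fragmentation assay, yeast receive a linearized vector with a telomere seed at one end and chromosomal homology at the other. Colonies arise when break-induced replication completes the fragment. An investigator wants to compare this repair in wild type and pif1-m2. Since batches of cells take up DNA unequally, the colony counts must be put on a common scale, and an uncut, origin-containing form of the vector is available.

The usual first choice is to divide by colonies from the uncut vector. To see what this assumes, correct all counts for the fraction plated and use equal DNA amounts, such as 100 ng.

Linear-vector colonies follow L = kTB, where T is competence, B is repair efficiency and k is a vector constant. Circle colonies follow C = TE, where E describes plasmid establishment and maintenance. Thus L/C = kB/E, and, writing m for mutant and w for wild type:

relative ratio = (Bm/Bw) × (Ew/Em).

This measures repair only if Ew equals Em. A circle retaining a telomere seed can yield no pif1-m2 colonies, although it needs no repair. A halved Em doubles the apparent efficiency, and zero makes it undefined.

Therefore obtain C from a seed-free CEN/ARS plasmid with the same marker, using the same competent preparation. Because E also depends on the plasmid, remeasure wild type with that control, and compare over at least three independent experiments.

The failure is documented for one vector in S288C, with its mechanism untested, so pilot both circles in your strains.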